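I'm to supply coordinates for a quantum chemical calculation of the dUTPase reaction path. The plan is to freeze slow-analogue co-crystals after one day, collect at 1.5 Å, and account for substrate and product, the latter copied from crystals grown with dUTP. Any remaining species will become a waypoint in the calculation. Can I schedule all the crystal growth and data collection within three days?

That schedule treats one ingredient of the fit as already known. If it's wrong, whatever remains free will bend to cover for it. Free energy curves suffer this way: pin the noise too low, and the fitted curve grows wiggles to explain the excess scatter.

I'd be pinning the product pose, and my wiggle would be the "remaining species". Since dUTP hydrolyses quickly, those crystals should show relaxed dUMP. Product born slowly in the lattice can stay as inversion left it, with its new oxygen on the attack axis, even without ordered metal or leaving group. I could hand over that oxygen as a pentacovalent waypoint.

So I can't promise three days. My reference must be the same analogue co-crystals, fully reacted. I'll leave spare drops unreplenished, provisionally for more than four days, and harvest at several ages. I need omit maps that have lost the β- and γ-phosphates but keep a sharp monophosphate. I'll build that pose afresh, confirm it in several crystals, and put it in the mixture before asking whether anything remains.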